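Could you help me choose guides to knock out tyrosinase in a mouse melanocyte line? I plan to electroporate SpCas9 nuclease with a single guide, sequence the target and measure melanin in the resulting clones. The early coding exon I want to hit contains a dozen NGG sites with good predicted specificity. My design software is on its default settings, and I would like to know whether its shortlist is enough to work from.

The indels you will sequence arise when Cas9 cuts both strands and the cell repairs the break imperfectly. Those that shift the reading frame usually destroy the protein, so you want a guide that cuts efficiently and specifically.

A default search can fall short in prime editing, where a second guide may be chosen to match the newly edited sequence and nick the opposite strand. Few positions allow that, so these PE3b guides are worth seeking at NAG PAMs as well as NGG. You are using a nuclease with one guide, however, and have a dozen good sites. There is no edit-matching nick to place and no reason to accept a weakly recognized PAM.

Take three highly ranked guides and electroporate each separately, alongside a non-targeting control. Sequence the exon a few days later, using untreated cells for background. Clone from the pool with the most frameshifts, and confirm that every allele is disrupted before measuring melanin. Go ahead and order the top three NGG guides from your shortlist.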